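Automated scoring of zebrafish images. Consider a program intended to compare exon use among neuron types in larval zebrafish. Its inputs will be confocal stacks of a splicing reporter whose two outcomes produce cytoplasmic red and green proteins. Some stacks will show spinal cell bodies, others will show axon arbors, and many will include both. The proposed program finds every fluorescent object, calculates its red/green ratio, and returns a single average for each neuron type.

The program should classify objects by compartment before it averages anything. A soluble reporter need not read alike throughout a neuron. In larval fly motor neurons, the dominant member of a mutually exclusive cacophony exon pair has a larger reporter advantage in terminals than in cell bodies. Reporter transcripts may be selectively transported and translated locally, or background light among packed cell bodies may raise the weaker signal. Should zebrafish show a similar shift, an overall average would change with the framing of the stack.

Create separate masks for cell bodies and terminals, reject saturated objects, and store the compartment with every ratio. Require the user to select one compartment for all groups in a comparison.

Pooling should be an option that requires validation. The user supplies images of both compartments from the same identified neuron type in a few fish, taken with matched settings, together with the largest acceptable discrepancy. Only agreement within that limit permits pooling for that reporter and cell type.

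For the spinal dataset, set the program to compare cell bodies and export terminal values separately.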